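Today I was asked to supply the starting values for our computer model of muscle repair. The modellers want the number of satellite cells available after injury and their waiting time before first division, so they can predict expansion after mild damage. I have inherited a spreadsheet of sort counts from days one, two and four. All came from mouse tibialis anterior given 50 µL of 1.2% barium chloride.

Both values depend on how much was injected. Fifty microlitres wipes out most satellite cells and makes survivors divide later, so fitting this spreadsheet would build in too few founders and too long a wait. Normal proliferation on day four cannot clear it, since the effect has faded by then.

I will request fresh measurements after 10 µL at the same concentration, including uninjured controls. I will calculate survival as injured divided by uninjured counts, expecting around half at 18 hours. The delay is poorly quantified, so I need closely spaced early samples to estimate timing.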